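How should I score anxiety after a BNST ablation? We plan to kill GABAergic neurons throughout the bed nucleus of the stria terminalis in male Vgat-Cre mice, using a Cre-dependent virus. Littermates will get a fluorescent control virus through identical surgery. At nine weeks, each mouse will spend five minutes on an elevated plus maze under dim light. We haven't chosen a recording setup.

Best answer: Most people would ask about damage from the injection, but your controls share that.

I would look at the long interval between losing inhibitory cells and measuring how much an animal moves. Excitatory circuits deprived of their brake can become prone to seizures. These can resemble freezing, and the suppression that follows keeps an animal quiet for longer.

Your target cells normally restrain the posterior basolateral amygdala, and releasing it is probably why their chronic ablation can make mice epileptic within one to two months. New environments appear to provoke the attacks, so the maze itself could set one off. A mouse recovering in a closed arm would be scored as anxious, although nobody can yet tell you how large that bias is. Normal weight and home-cage activity won't exclude it.

You therefore need video synchronized with EEG on the maze, since a camera alone misses subtle seizures. Give both groups frontal and parietal skull screws with a cerebellar reference, and sample at 1 kHz. Record several home-cage days, then continue through the transfer and the test. Set detection thresholds from baseline and control traces, and check every immobile bout for spikes or high-amplitude discharges followed by flattening. Report how many mice seize. Then give open-arm time with and without ictal and postictal periods, ending each exclusion when the EEG recovers, and state that any remaining difference could still reflect chronic epilepsy.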